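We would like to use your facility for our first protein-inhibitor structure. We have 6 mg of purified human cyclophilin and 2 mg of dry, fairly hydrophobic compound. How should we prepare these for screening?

Prepare the protein and a DMSO stock of the compound separately, then combine them shortly before screening. You have plenty, as a 96-condition plate takes about 0.3 mg of protein.

- Gel filter the protein into 20 mM HEPES pH 7.5, 100 mM NaCl and 0.5 mM TCEP. Avoid phosphate, which gives salt crystals. Keep it on ice for a few days, or flash freeze small aliquots.
- Dissolve about 1 mg of compound in dry DMSO at 50 mM (50 µL for a mass of 400 Da), diluting further if cloudy. Freeze aliquots and keep the remaining powder dry.
- Mix half the protein at 1 to 2 mg/mL with a threefold molar excess of compound, keeping DMSO below 2%. Working dilute limits precipitation.
- After a few hours at 4 °C, concentrate to 15 to 20 mg/mL and spin for ten minutes at full microfuge speed.

Start with two or three screens, such as JCSG+ and PACT, at 20 °C. Include apo drops, which may provide seeds or crystals for soaking. For a weak binder, top up the concentrated complex towards 1 mM compound before spinning. If the compound precipitates heavily in the drops and nothing grows, try the spare powder in a Cremophor EL, ethanol and PEG 400 stock, which may keep it dissolved better after dilution, alongside a solvent-only control.

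Please confirm volumes and delivery arrangements before shipping, and include a gel image, the isoform and construct details, and the compound's mass and affinity, if known.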